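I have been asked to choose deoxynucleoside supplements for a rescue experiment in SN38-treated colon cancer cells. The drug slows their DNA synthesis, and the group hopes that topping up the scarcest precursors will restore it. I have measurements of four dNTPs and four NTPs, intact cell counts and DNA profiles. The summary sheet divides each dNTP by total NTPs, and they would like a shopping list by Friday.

Before ordering, I need to know whether anything is scarce. SN38 targets topoisomerase I, so ribonucleotide reductase may keep supplying dNTPs that the slowed forks cannot use. I would expect some accumulation, perhaps mainly of dATP and dTTP.

The summary could hide that. SN38 can double or triple NTPs per cell, making an unchanged dNTP appear to drop by half or more. Raw amounts could also fool me, because dead cells lose their nucleotides.

I will first divide summed NTPs by intact cell count. If that value matches the control, I can divide each treated dNTP/NTP ratio by its untreated counterpart. Otherwise, I will compare dNTPs per intact cell. I will also check whether cells have piled up in early S phase.

Several marked decreases would justify a rescue attempt. If pools are steady or higher, I will explain that the data offer no general shortage to correct. Labs disagree on these responses, so I will verify all four pools at a mild dose before we buy anything.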